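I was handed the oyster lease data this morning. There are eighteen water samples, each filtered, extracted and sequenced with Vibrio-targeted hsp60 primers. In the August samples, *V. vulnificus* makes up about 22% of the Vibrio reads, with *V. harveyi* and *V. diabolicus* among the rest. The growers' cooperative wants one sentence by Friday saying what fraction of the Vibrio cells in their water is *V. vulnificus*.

I shouldn't write 22% of cells. This assay tends to overrepresent *V. vulnificus*, as it does *V. cholerae*. Both have hsp60 on each chromosome, though primer affinity may matter too, so halving wouldn't count as calibration. I'll write, "It accounts for 22% of Vibrio reads, which probably overstates its cell share roughly twofold." That factor rests on thin evidence, and our primers could change or reverse it. To check, I'll process counted-cell mixtures, calculate each species' efficiency as read share over cell share, divide field shares by those efficiencies and rescale to 100%.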